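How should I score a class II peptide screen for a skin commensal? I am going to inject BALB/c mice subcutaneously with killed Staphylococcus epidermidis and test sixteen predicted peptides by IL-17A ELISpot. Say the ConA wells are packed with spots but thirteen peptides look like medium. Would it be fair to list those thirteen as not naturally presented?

List them as unresolved. With Porphyromonas gingivalis in C57BL/6 mice, this design can fail to reveal an epitope that really is presented. The basis is a solitary epitope with priming left unchecked, and it is unsettled how far that extends to your species and MHC alleles.

ConA only shows that your cells can respond. Add killed-bacteria wells for both immunized and sham mice. Successful priming gives clearly more spots in the immunized group, and if the groups match, the priming needs improving. Even a strong bacterial response does not exclude your thirteen, since it may be shared among too many epitopes for each to show.

To settle them, inject pools of up to nine peptides subcutaneously (100 µg each, with 25 µg LPS in incomplete Freund's adjuvant), keeping adjuvant-only controls. On day 12, recall CD4 cells with small subpools and, separately, killed S. epidermidis, because peptide alone does not test processing. Prime new mice with subpools from groups that respond to both, and keep the single peptides that again pass alongside bacteria.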